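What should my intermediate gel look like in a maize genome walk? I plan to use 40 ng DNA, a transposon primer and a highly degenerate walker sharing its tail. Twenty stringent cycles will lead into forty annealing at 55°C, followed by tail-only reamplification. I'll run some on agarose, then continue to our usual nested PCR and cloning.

Best answer: Your target needs one walker priming, and background needs two. A difference like that can suppress background strongly, provided that the event stays rare over the whole reaction. It probably explains why walks with just one to three permissive cycles give bands that are true junctions.

Your program allows forty. Walkers get repeated chances to prime at both ends of unrelated DNA, and completed products can then multiply exponentially. The ordinary caution for a repetitive genome therefore applies: you may well see a smear or mixed bands, which could include walker-to-walker material.

Carry on as planned. Dilute the product, amplify with your nested transposon primer and the tail primer, and choose bands for cloning from that reaction.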